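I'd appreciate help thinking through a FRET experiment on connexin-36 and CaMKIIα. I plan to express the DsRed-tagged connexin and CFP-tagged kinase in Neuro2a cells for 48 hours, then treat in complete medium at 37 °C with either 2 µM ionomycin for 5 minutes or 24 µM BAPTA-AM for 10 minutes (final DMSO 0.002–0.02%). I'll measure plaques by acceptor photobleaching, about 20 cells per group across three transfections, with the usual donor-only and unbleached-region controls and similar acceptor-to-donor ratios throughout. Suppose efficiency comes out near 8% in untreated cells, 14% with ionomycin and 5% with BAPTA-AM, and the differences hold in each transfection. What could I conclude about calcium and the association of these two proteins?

Let's start with what acceptor photobleaching needs. It works most simply on fixed, stationary material, where donor brightening can only reflect loss of the acceptor. We have a mobile kinase, but our acceptor sits in fairly stable plaques that replenish slowly, so kinase exchanging during a brief bleach still meets bleached connexin. Drift or continuing recruitment would have to add about six percentage points to mimic the ionomycin effect, and our controls should expose that.

The method also assumes a well-behaved acceptor. DsRed matures slowly and, in its original form, tetramerizes, which can affect clustering and absolute efficiency. But every group has the same tag, 48 hours of expression and similar acceptor-to-donor ratios. Minutes of treatment won't appreciably change maturation, so we should keep the ordering.

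Could DMSO be responsible? We have at most 0.02%, roughly 3 mM, whereas membrane disruption generally takes percent levels. The two drugs also move the signal in opposite directions in the same solvent, just as their effects on calcium predict, so we can dismiss that.

We can therefore conclude that raising intracellular calcium increases the close association of CaMKIIα with connexin-36 at plaques, and that buffering it reduces the association, suggesting that resting calcium supports part of the baseline. This applies to the tagged proteins in Neuro2a cells. FRET reports proximity within roughly 10 nm, so the result fits calcium-promoted binding without proving direct contact or distinguishing more bound kinase from a closer arrangement.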